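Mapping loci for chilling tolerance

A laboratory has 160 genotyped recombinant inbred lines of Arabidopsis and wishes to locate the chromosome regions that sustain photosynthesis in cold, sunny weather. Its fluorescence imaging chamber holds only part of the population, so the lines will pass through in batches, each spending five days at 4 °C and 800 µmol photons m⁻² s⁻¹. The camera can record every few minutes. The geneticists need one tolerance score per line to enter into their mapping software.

A map locates whatever caused the scores to differ, including any harm done by measuring them. Dense sampling promises more precise scores, and its saturating pulses add little light. However, measuring more than once an hour can substantially inhibit chilled plants, perhaps because pulses overload electron transport while cold slows repair. If lines differ in this response, an apparent tolerance locus could reflect sensitivity to flashes. Replication cannot remove that bias, so the schedule should start at 60 minutes.

1. Test the schedule on the parents, since the evidence for the limit is slight and unquantified. For the full duration, keep hourly plants and plants measured only before dawn in equal cold and light. Compare Fv/Fm daily and ΦPSII once at the end, and extend the interval if the hourly group falls behind. Any faster schedule must first pass this test with the intended pulse settings.
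2. Include both parents in every batch. Increase the light stepwise, acclimate for a day, and record a warm baseline day.
3. Once before each dawn, measure Fo and Fm to obtain Fv/Fm = (Fm − Fo)/Fm.
4. Each hour in the light, measure F′ and Fm′. Then ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1. Using each morning's Fm excludes quenching that lasts through the night.
5. If quenching components are wanted, follow each reading with two minutes of darkness and a pulse for Fm″. Longer darkness may introduce another stress. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1. The slow term reflects zeaxanthin and chloroplast movement as well as photoinhibition.
6. Summarise each trait per plant, for example as its mean on the last cold day, and estimate the variance due to batch and genotype. Batch can account for most of the variation in ΦPSII. Map batch-adjusted line means, distrusting any trait in which batch dominates.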